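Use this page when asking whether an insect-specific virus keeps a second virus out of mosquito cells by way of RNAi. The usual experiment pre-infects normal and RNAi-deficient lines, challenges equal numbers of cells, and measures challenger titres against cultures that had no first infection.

1. Track each line with only the first virus until harvest, by microscopy and MTT. This matters most, because deficient cells can deteriorate after challenge while challenge-only controls look perfect.
2. Report viability, 100 × infected signal / mock signal, beside exclusion, log10(challenge-only titre / pre-infected titre). Match densities and flag titres near the detection limit, which hide differences.
3. Withhold any verdict on the gene, including "not required", until viability is comparable. Sick cells yield little virus whether or not exclusion survives.
4. Add persistently infected cultures after growth and titres stabilise, allowing 10–30 passages. These test exclusion in recovered cells, although virus output is also lower and Ago2 knockouts may die.
5. Include an unrelated challenger, because suppression seen only in damaged cultures points to nonspecific harm.
6. Rely mainly on competent cells, comparing first viruses with and without sequence shared with the challenger. An RNAi advantage should vanish with an unmatched challenger and coincide with 21-nucleotide RNAs from both strands of the shared region.
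7. Measure effect sizes locally, since the supporting evidence is narrow and correlational.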